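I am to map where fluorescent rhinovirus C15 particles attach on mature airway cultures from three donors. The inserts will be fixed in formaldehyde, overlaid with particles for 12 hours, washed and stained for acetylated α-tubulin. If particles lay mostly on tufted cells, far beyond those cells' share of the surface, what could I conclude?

I hesitate over naming cells by a signal that virus might abolish, since affected cells would lose their identity. Sensory neurons overloaded by a viral vector can lose their identifying stain and be overlooked. Similarly, rhinovirus C can disperse apical tubulin while the lineage marker FOXJ1 stays. Laboratories differ on this, so in a live infection I would check, identifying cells by FOXJ1 and recording cilia separately.

But that change needs living, infected cells, and mine will be fixed before any particle arrives. I will score tufts as usual, compare particles per area on tufted and untufted cells, and take such a result as preferential attachment to ciliated cells in fixed cultures.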